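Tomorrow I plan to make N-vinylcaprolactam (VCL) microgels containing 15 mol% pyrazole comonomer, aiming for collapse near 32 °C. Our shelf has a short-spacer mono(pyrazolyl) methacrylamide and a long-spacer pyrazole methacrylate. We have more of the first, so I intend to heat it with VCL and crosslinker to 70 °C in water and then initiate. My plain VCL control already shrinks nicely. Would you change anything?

Use the long-spacer methacrylate, which should be incorporated close to your feed. The short-spacer monomer reacts ahead of VCL, but that does not guarantee a VCL shell. In a 15 mol% batch, it can yield handsome spheres made almost entirely of comonomer, with no collapse. Your control cannot reveal this, and the cause remains uncertain.

If you need the methacrylamide, reduce its loading or start VCL and crosslinker about three minutes before adding it. Expect some excess comonomer even then, and recheck particle shape.

Whichever you choose, dialyze and dry the product, then weigh m grams for proton NMR in deuterated chloroform with benzyl benzoate as the reference. From a resolved pyrazole peak above 6 ppm, find comonomer moles as n = n_ref × (I/H)/(I_ref/H_ref), where I/H is the integral per proton. Leaving crosslinker aside, VCL moles are v = (m − nM)/139.2 for comonomer molar mass M. You want n/(n + v) near 0.15. Finally, look for reversible shrinkage between 20 and 50 °C before recording a complete curve.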